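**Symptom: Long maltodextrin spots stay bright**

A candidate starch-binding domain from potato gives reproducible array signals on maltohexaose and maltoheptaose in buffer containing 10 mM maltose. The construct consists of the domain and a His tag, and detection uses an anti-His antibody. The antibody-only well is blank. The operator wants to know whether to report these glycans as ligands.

Normally you credit reproducible spots to the test domain, a reading that fails when a maltose-binding protein (MBP) tag binds them itself. MBP can stay on maltodextrins despite 10 mM maltose and calls for maltotriose as the competitor. This construct carries only a His tag, so the normal reading holds. Subtract background, confirm agreement among replicates, and report both glycans as ligands. Persistence in maltose is plausible for a domain that prefers longer chains. Do not add maltotriose as a blocker, because it could suppress the binding you want to measure.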